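Iodine coupling is meant to join a thiourea to an amine, making a guanidine. With secondary amines, the helper base tetramethylpiperidine attacks the same intermediate as the intended partner, wasting it on by-products.

Likewise, a fungus grown densely on agar barely colours in response to a nearby bacterium, possibly because each cell gets too little of the inducing substance. Sharing a limited resource can leave the intended reaction short.

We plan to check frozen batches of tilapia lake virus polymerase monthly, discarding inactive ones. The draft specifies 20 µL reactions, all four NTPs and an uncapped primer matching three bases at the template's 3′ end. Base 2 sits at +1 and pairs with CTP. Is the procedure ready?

Two ingredients need one site, and the weaker contender usually loses. Here +1 is the limited resource, and CTP, like the helper base, probably excludes the intended partner, a poorly seated primer. Product disappears, so good batches would be discarded. Because CTP cannot be replaced, revise the primer before use:

1. Set the overlap by active-site position, regardless of duplex stability. Use two matches, ending opposite +1.
2. Test with ATP and UTP, then add CTP, then use all four. Three matches can pass the first test weakly and fail the others.
3. Expect a blank no-primer control, even from active enzyme.
4. Before discarding a batch, retest it with a dinucleotide complementary to template bases 1 and 2.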